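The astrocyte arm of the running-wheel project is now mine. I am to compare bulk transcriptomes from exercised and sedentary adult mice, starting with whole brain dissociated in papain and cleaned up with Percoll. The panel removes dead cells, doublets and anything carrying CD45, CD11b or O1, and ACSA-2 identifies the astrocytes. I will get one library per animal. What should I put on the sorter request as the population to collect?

My instinct is to write "all positives", since few adult neurons survive digestion. But their RNA can still end up in my sample, and my exclusion antibodies target immune cells and oligodendrocytes. Taking ACSA-2-intermediate events along with the bright ones raises both neuronal and endothelial markers. Leaving them out reduces both, though traces remain, and I don't know how many astrocytes it costs. I'll therefore check each library for Tubb3, Syt1, Pecam1 and Tie1 alongside Aqp4. The request will say "ACSA-2-high only, with the same criteria for runners and controls".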